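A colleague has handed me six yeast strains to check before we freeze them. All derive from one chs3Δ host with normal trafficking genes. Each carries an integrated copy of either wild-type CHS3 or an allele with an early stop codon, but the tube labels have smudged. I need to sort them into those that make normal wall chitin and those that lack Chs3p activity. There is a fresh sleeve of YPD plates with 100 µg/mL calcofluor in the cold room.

Calcofluor sensitivity mostly follows wall chitin, although other cellular defects can also contribute. That becomes a problem when looking for slight recovery across different trafficking mutants. YPD can then miss a small gain at 50 µg/mL and inhibit a strain with no gain at 100 µg/mL, which is the reason to use buffered synthetic complete medium for that work.

My six strains share one host and differ only in having a working or a dead CHS3. The chitin difference is large, and there is no second trafficking mutation to make one strain sensitive for unrelated reasons. The plates in the cold room will do.

I'll spot tenfold dilutions on those and on plain YPD, with a known CHS3 strain and the chs3Δ host alongside. After two to three days at 30°C, strains with the intact gene should be strongly inhibited by the dye, and those with the stop codon should grow like the host. Provided the controls behave and everything grows on plain YPD, I'll relabel the tubes from that result and freeze them.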